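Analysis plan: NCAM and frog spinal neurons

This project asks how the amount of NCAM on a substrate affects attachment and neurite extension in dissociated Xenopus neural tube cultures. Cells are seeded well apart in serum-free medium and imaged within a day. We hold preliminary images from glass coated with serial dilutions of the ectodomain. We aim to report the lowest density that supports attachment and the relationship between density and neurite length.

The main analysis will use surfaces on which NCAM is the only available foothold. Glass can support attachment and outgrowth even in short, sparse cultures without serum, apparently because cells deposit proteins on it. Our preliminary series could therefore look flat even if NCAM is active.

1. We will obtain hexagonal arrays of roughly 5 nm gold dots, made on glass by block copolymer micelle nanolithography, and examine every batch by electron microscopy.
2. Initial spacings will be 30, 55, 70, 85 and 140 nm, adjusted to start near native membrane density and extended until attachment fails. Taking one molecule per dot, density per µm² is 1.155 × 10⁶/d², where d is spacing in nanometers.
3. Glass between the dots will receive polyethylene glycol (PEG) silane. Everything else depends on this step suppressing background adhesion.
4. The gold will receive a thiol-nitrilotriacetic acid linker, followed by nickel.
5. Ectodomain with a membrane-proximal His tag, which fixes its orientation, will be applied at 1 µg/mL in PBS overnight at 4°C. Plating will follow five washes of 15 minutes each.
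6. A batch will qualify only if PEG-only glass binds essentially no cells and if NCAM immunostaining, cells and neurites all end at the pattern boundary. Laminin will be the positive control.
7. Neuronal attachment, non-neuronal attachment and neurite length will be analyzed separately, since one may fall while another holds steady. We will allow for thresholds and add spacings around steps or dips.

The rationale comes from one protein in chick cultures, and other groups' findings are mixed. We will therefore include bare glass to check the background in frog cells. Differences from ordinary coating will not prove that shed proteins are responsible, because patterning also changes orientation and uniformity. If arrays are unavailable, any replacement must first remain cell-free without ligand for the full culture period.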